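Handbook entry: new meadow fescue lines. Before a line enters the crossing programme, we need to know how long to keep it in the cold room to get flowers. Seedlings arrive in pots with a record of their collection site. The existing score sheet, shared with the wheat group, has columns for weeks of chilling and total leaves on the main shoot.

Leaf number can stay flat in a grass whose flowering depends on cold. This happens in timothy, so validate leaf counts against heading before trusting them in fescue. These settings come from limited timothy evidence and may need adjusting.

1. Chill vegetative plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks. Stagger the starts so that all enter warmth together.
2. Grow them at 15–20 °C in 16 h days, because longer days might replace cold.
3. Record heading dates and non-heading plants for about 100 days. This direct measure of flowering decides the result.
4. Score tillers as vegetative, elongating or generative, dissecting doubtful apices, because stems can extend without flowering.
5. Calculate generative percentages separately for main and side tillers, since side tillers may need longer chilling. Choose the duration beyond which these percentages and heading dates stop improving.
6. Report the photoperiod and class: cold-requiring if only chilled plants head, facultative if cold advances or increases heading, or unresponsive if heading is equally quick and complete without it.
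7. Repeat with known reference lines, because runs can differ. If nothing heads, try longer days.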